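Dear Mira,

Some Listeria innocua clones live in food plants for years, yet give no DNA fingerprint with the enzyme ApaI, possibly because methylation blocks cutting. Anyone who demands fingerprints from both ApaI and a second enzyme discards these residents and underestimates persistence. An entry requirement that one kind of genuine case cannot meet erases that kind. Now to your project.

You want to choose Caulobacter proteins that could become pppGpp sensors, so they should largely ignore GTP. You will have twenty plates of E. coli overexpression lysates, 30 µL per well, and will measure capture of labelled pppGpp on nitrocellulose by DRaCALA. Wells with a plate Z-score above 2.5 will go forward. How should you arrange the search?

Your entry requirement is standing out from the plate, and selective binders with modest signals are your awkward clones. GTP-binding proteins in lysates also capture probe, probably raising the background and widening the spread. Check selectivity only among the winners, and you could reject your best sensor untested.

The Listeria worker can simply keep the failed isolates, but you must measure again to recognise yours. Use unlabelled GTP to find candidates as well as to classify them. Before any repeats, give 10 µL of every lysate to a pass without competitor and 10 µL to one with 100 µM GTP. Score each plate and condition separately, and advance anything above 2.5 in either. Favour hits that persist or appear with GTP, then test them purified against millimolar GTP, which a sensor would face in cells.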